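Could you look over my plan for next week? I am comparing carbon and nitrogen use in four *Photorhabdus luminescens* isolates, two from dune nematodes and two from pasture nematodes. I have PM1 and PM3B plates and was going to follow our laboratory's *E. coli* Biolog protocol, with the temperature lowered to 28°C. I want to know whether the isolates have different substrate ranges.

Replace the IF-0a inoculating fluid with M9 salts made without ammonium. IF-0a has been reported to hold back both respiration and growth in *Photorhabdus*, so your isolates could look alike simply because all their signals are weak.

Change the supplements too. Strains tested so far could not use inorganic nitrogen, so give PM1 0.05% w/v Casamino Acids. Keep that level low, because amino acids also feed the background. Give PM3B 20 mM D-mannose and no Casamino Acids, and rely on glutamate instead of ammonium as your positive control. Both mixes take 1× Dye Mix A.

Support for this recipe comes from one laboratory, so try each isolate in both fluids first. Match the dye and inoculum, and supply mannose and Casamino Acids together. Less color in IF-0a indicates inhibition.

Then suspend two-day LB colonies to 85% transmittance, dilute a hundredfold, and load 100 µL per well. Record triplicate plates every 15 minutes for 48 hours. Compare isolates by which substrates reproducibly beat their own plate's negative control.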